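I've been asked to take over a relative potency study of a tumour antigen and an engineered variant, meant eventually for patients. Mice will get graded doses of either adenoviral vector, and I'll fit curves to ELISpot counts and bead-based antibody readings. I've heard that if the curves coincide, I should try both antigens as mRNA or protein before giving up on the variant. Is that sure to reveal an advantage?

No, because my variant might really be no better. But a variant that ties in adenovirus in mice, even over several doses, can give stronger T cell and antibody responses as mRNA, and stronger antibody responses as adjuvanted protein. That is established for a HERV-K envelope point mutant, so for my antigen I should treat coinciding curves as unresolved. Fitting curves doesn't get around this. One possible reason is that dilution mainly reduces the number of transduced cells, while each still makes so much antigen that the mutation stops mattering.

First, I'll extend the dilutions until wild-type responses clearly fall, which checks for an ordinary dose ceiling. If the constructs separate there, I can rank them at that dose.

Otherwise I need about ten mice per construct for an mRNA prime and boost. Each intramuscular dose is 1.5 µg in lipid nanoparticles, with 100 µL divided between the hind legs. I'll count IFN-γ/TNF-α double-positive splenic T cells after 5 hours with peptide, and measure antibodies by ELISA. I expect smaller responses than with the vectors, so my comparator is wild-type mRNA. A win would support the variant as mRNA without showing that it improves the adenoviral vaccine.

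Protein is my alternative: 5 µg subcutaneously in 100 µL of 1:1 AddaVax:PBS, with serum tested at 1:50 on cells expressing wild-type antigen.

Since this is for patients, I'll also put both vectors and an empty one on donor-matched human monocyte-derived dendritic cells, starting at a multiplicity of infection of 50. I'll read surface antigen and viability at 48 hours. Vectors that tie in mice can differ in these cells, though the assay doesn't measure an immune response.

I'll budget for twenty extra mice now, and keep a tied variant until the mRNA results are in.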